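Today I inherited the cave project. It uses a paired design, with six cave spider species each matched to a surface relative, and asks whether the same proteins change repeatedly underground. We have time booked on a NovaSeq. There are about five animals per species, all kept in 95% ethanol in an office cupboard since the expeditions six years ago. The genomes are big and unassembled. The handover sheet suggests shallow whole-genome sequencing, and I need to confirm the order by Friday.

Spiders can retain sequenceable RNA through years in 95% ethanol without refrigeration, probably because they are so dehydrated. That is a property of the specimens, so it should hold for our pairs and our sequencer. Shallow genomes would mostly buy me noncoding DNA, with exons stranded on separate contigs. Transcriptomes could give me a few thousand single-copy genes across the set and something near 90% of BUSCOs.

I'll hold the order and try three animals, starting with the earliest collected. After reserving vouchers, I'll blot each one, grind the entire body over liquid nitrogen, and use 900 µl TRIzol with 8 µl glycogen as carrier. I'll read the full Pico trace, since the natural 28S break can spoil an integrity score. Good extracts go into low-input cDNA amplification and Nextera XT.

Once they are assembled and cleared of prey and microbes, I'll count complete and fragmented BUSCOs separately and check for 3′ bias. I don't know the failure rate, so DNA remains my fallback for any species that keeps failing.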